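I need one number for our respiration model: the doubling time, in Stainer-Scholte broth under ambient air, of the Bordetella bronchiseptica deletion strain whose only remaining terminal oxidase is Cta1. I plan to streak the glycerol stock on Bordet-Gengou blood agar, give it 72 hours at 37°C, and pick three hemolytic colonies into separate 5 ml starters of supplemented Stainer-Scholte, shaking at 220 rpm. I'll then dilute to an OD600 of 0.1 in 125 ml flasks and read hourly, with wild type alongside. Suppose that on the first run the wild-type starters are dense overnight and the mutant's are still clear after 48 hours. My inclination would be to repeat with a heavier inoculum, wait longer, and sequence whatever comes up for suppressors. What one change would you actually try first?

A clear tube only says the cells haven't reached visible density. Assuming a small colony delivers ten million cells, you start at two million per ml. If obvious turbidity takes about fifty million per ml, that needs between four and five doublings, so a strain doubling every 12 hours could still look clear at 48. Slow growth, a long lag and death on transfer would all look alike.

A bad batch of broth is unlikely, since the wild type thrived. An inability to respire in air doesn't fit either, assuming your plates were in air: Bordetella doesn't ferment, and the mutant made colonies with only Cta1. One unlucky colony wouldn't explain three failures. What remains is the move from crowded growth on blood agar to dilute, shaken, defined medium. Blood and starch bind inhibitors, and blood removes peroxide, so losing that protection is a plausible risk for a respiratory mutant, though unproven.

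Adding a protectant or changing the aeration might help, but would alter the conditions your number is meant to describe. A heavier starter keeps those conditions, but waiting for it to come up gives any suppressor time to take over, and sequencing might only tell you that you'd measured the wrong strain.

All three failed starters also share a history, since every cell came off blood agar. So far, then, you can't tell a strain that cannot grow in this broth from one that cannot start in it from that plate. Repeating with more of the same cells leaves that unresolved, whereas cells raised on another medium would test it.

Nothing in the genotype tells you that history will matter. Experiments with this mutant have found that it does, though the evidence is limited: Bordet-Gengou colonies fail in the broth, but they grow on Stainer-Scholte agar, and those colonies then grow in broth at roughly the wild-type rate. No suppressor is required, and the behavior remains unexplained, so I wouldn't assume it of other mutants.

I'd add one passage on supplemented Stainer-Scholte solidified with 1.5% agar, for both mutant and wild type. Incubate at 37°C, checking daily and allowing about two to three days, then pick your three starters and continue as planned. Alongside them, set up a mutant tube from blood agar at matching density. Growth only from the new plates would confirm that the earlier medium was the obstacle, and your doubling time will still describe the intended strain in the intended broth.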